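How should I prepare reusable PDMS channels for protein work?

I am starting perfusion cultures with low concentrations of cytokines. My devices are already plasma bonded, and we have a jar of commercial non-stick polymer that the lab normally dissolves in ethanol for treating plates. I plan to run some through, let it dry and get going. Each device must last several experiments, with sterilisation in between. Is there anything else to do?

Change the solvent. Assuming your jar holds the MPC copolymer Lipidure-CM5206, the plate recipe may give you next to no protection on PDMS. Ethanol hardly swells silicone, so the polymer probably just sits on top and comes away. Chloroform opens up the surface, and the chains seem to get caught there on drying. That version keeps blocking after alcohol washes and heat sterilisation.

Mix 9 mL chloroform with 1 mL absolute ethanol in the hood and add 71 mg powder to make 0.5 wt%. Push it in and out with a glass syringe and PTFE tubing, as chloroform attacks polystyrene and acrylic. Practise on a spare, starting with brief contact and watching for peeling layers. Keep it away from wherever your cells should stick. Vent overnight and apply vacuum as a starting point, continuing until size and weight settle. Finally, sterilise and rinse with buffer.

There isn't much evidence behind this, so perfuse coated and bare channels with 0.2 mg/mL FITC-BSA for three hours, rinse, and image identically. The coated walls should be clearly darker. Check your cytokine recovery too.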